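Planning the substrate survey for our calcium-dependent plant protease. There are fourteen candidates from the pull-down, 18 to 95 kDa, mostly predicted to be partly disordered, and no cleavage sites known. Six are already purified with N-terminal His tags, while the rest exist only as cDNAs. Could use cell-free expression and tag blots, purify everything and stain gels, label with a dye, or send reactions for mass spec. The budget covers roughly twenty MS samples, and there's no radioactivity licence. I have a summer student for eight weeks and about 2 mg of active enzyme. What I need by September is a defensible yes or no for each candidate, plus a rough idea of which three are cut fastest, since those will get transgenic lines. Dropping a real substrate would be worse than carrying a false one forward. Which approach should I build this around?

Build it around cell-free expression and tag blots for all fourteen. Purifying eight more partly disordered proteins could take the whole summer, and you don't need known sites to see cleavage.

- In weeks 1 to 3, make templates with different small tags at the very ends, and express in wheat germ extract. Blot for each tag separately, since a short clip from a disordered tail may barely shift the band but will remove that end's tag. Order or clone these before the student arrives if you can. Meanwhile, use the six purified proteins on Coomassie gels to establish calcium and enzyme levels.

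- In weeks 4 and 5, screen at roughly 20 and 500 nM enzyme for 10 and 90 minutes. Include EGTA, calcium without enzyme, and a cleavable positive control. Even at the higher dose, a 20 µL reaction uses only about a microgram of a 100 kDa enzyme. Spike a purified substrate into extract to check for inhibition.

- In weeks 6 to 8, rank positives by half-life of the faster-lost tag in the full-length band, from triplicate time courses, all in the same amount of extract and at similar substrate levels.

Call a candidate positive when loss or fragments require both enzyme and calcium. Call it negative only if both tags survive undiminished in the full-length band at the high dose while the control is cut. An unchanged Coomassie band or His blot alone is inconclusive. Poor expressers remain untested, so purify those from E. coli.

Spend about twelve MS samples on treated and untreated pairs of purified, ambiguous candidates, and the rest on cleavage sites in your top three, checking that the cuts lie outside the tags. Carry unresolved cases forward.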